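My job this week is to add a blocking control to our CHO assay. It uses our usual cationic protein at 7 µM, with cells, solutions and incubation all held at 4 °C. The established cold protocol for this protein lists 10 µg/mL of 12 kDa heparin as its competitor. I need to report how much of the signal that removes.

Most people would simply run wells with and without heparin, and here I agree. At 37 °C I would titrate first, because low doses of long chains can raise a cationic protein's CHO signal severalfold, although high doses block it. But the protein known to behave that way is inhibited by 10 µg/mL at 4 °C, and my incubation never leaves the cold.

I'll chill both sets of wells, process them identically and subtract background. I'll keep the listed dose and report the percentage of signal lost.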